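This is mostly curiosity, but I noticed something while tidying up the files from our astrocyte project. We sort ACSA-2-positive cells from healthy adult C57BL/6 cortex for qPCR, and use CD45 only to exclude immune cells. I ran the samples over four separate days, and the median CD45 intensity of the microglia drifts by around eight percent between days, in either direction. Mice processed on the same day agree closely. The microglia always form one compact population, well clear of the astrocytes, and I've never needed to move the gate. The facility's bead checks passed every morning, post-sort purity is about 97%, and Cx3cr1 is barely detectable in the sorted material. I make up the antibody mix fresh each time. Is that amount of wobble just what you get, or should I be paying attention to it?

That's just what you get. Around eight percent between days is ordinary for antibody staining, and nothing you describe suggests a problem with your sorts.

Each fresh mix differs slightly through pipetting, and cell number, digestion and incubation time vary a little too. Mice processed together share most of those conditions, which is why they agree closely. The beads check the instrument, so they can pass every morning while the staining moves a bit.

For your purpose, CD45 only has to separate immune cells from astrocytes, and an eight percent shift is tiny on a log axis. Your unchanged gate, 97% purity and barely detectable Cx3cr1 all show that it's doing that job.

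It would only deserve attention if the microglia began approaching the gate, purity fell, or you wanted to compare CD45 intensity itself across days. As things stand, keep the protocol as it is and carry on with the qPCR.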